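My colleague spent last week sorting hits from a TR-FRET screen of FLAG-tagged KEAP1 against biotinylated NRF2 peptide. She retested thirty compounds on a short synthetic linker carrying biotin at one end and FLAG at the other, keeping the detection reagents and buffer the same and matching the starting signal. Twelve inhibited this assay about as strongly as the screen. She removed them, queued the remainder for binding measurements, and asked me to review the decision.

Her decision is sound. I would have held those hits if she had put both tags on KEAP1, since a control containing the target can respond to real ligands. Her linker, however, carries only biotin and FLAG. Neither partner nor any related protein is present, so binding to them cannot explain the lost signal. With matched conditions and similar potency, detection interference is the appropriate reading, and no extra control is needed. The twelve should stay excluded while the remaining eighteen proceed to direct binding measurements as she planned.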